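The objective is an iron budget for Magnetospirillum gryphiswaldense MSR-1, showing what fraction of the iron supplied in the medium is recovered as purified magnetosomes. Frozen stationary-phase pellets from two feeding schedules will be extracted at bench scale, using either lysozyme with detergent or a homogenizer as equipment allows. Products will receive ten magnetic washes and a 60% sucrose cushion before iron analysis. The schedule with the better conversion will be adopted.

The extraction method will be fixed before any conversion is calculated. Enzymatic lysis of about 90% leaves whole cells that this purification fails to remove, and it produces higher iron totals than mechanical lysis. A schedule could therefore appear superior simply because of how its pellets were opened.

All pellets will accordingly be assigned to mechanical disruption. Cells will be resuspended to 10% (w/v) in 50 mM HEPES, 5 mM EDTA, pH 7.4, and homogenized at 4°C in a single 10 kpsi pass. The backup will be a 20 kHz probe run for 20 minutes at 70% amplitude, in 1 second pulses with 1 second rests. The two give similar iron recovery, and both avoid the carryover apparent by electron microscopy.

Any comparison that has to include an enzymatic or poorly lysed sample will go through these steps:

1. Iron per cell, q, will be measured separately for each starting culture.
2. Each product will be dispersed and its total remaining cells, N, counted. Phase contrast will accompany DNA staining because damaged cells can lack DNA.
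3. Counting will be verified on a portion containing a known number of added cells.
4. The upper estimate of cell-associated iron will be calculated as U = N × q.
5. U will be compared with the iron difference between products, with both expressed per litre of original culture.

No value will be scaled by percent lysis, because the source of the enzymatic excess remains open. It could be crystals and non-magnetite iron within cells or, more speculatively, released particles that clump after membrane damage and are collected more readily. A large U will be taken to mean only that cells could distort the comparison.

Where U covers much of the difference, or aggregates could contain uncounted cells, a reserve pellet will be extracted mechanically and its result used instead. All other values will stand unaltered. We will then divide product iron by supplied iron and adopt the schedule with the higher fraction.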